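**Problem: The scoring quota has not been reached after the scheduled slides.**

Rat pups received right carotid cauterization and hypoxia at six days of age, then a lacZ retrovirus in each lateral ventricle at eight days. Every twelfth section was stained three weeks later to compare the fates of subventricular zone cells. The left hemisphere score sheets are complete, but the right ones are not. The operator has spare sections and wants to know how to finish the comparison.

**Likely cause:** Retroviral yield depends on how many accessible cells are dividing when the virus arrives. Two days after this insult, progenitors are depleted, and the expanding stem cells are probably too scarce to compensate. Sparse labeling on the injured side is therefore expected even with good injections.

**Remedy:** Keep these animals in the analysis. Using matched sections, calculate R as right labeled cells divided by left labeled cells. Stain about 1/R times as many sections on the right, so that an R near one half calls for every sixth section.

Give each fate as both a percentage and a count adjusted for sampling. Multiply its right-to-left ratio of percentages by R from the same region and age to obtain the change in number. Percentages alone can rise while numbers fall.

**Checks:** Support for this explanation is limited, so test it in the next litter. Count dividing subventricular cells at injection, stain for apoptosis afterward, and measure R at 48 hours. A later decline suggests poorer survival or expansion. Add hypoxia-only shams to validate the left side as a reference.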